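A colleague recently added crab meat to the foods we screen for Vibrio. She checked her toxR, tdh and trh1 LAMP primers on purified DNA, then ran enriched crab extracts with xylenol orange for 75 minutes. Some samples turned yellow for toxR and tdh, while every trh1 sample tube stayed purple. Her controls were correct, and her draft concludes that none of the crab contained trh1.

The trh1 conclusion is premature. Crab extract could leave that one reaction amplifying too feebly to acidify the mix, however well the neighbouring tubes and clean DNA performed. She should rerun the toxR-positive extracts by qPCR for each colour-negative gene, calling them unconfirmed meanwhile. A gel might reveal hidden product, although a blank lane would settle less.

Before trusting colour alone, she needs replicate crab portions spiked across 1 to 10,000 CFU, enriched, and read by colour, gel and qPCR. Only targets whose colour limit matches qPCR can skip confirmation.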